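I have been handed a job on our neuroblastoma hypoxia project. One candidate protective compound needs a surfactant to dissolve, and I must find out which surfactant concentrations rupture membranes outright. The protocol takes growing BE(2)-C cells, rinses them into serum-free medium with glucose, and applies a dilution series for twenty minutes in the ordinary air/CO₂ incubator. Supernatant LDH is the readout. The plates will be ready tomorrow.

I paused over the serum-free step. During prolonged oxygen deprivation with glucose available, taking serum away can spare neuroblastoma cells most of their injury, seemingly by cutting the ATP they use for translation. This is known from a single line, and other cell types give mixed results, so it needs checking with and without serum whenever we establish a hypoxia model.

Tomorrow's cells, however, spend twenty minutes in air. I am measuring direct disruption of membranes, which does not depend on energy demand outrunning supply. There is no ATP shortage for serum removal to relieve. I will follow the protocol as written and benefit from the low background.

I need vehicle wells, the surfactant series, cell-free blanks and Triton-lysed wells. I will also add surfactant to some lysate to check that it does not interfere with the enzyme assay. Then I will calculate 100 × (sample − blank)/(maximum − blank), plot release against concentration, and report where it begins to exceed vehicle. My conclusion will cover acute lysis in this medium.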